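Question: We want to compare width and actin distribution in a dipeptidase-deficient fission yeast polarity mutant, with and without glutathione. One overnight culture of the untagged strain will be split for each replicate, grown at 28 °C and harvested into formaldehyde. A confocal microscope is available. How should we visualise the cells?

Model answer: Differences between starter cultures are controlled by splitting each one.

Both groups need a label on the structure under study, and labels can reshape growing cells. A driver used to mark fly neurons can apparently shorten their branches, possibly through toxicity. Similarly, Lifeact-GFP can partly correct an actin mutant's shape and so may hide a treatment's effect. Such remodelling requires living cells, however, and these are fixed before meeting any label.

Ordinary staining is therefore right, even with a probe that stabilises actin. Permeabilise the fixed cells, stain actin with fluorescent phalloidin, and outline septa with calcofluor. Measure septal width and patch distribution, then compare treated with untreated cells within each replicate. The differences can be read directly as glutathione's effect in this background, where breakdown is impaired.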